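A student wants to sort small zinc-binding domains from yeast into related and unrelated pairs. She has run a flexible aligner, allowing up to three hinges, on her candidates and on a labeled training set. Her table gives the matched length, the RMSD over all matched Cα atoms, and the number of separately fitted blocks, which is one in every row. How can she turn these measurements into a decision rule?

A hasty ranking by a flexible aligner's RMSD can mistake decoys for relatives. To see when, consider how the number is produced.

The aligner divides N matched pairs into K blocks and gives each block its own rotation Rₖ and translation tₖ. It minimizes

E = Σₖ Σ(i in block k) ‖aᵢ − Rₖbᵢ − tₖ‖²

and reports √(E/N). Giving all blocks the same motion is always an option, so independent motions can only preserve or reduce E. Unrelated proteins share short structural pieces, and their error therefore falls sharply too, even when hinges carry a penalty. Hence, when K exceeds one, classification calls for keeping the matches and fitting the original coordinates with a single motion.

In her table, however, K = 1 throughout. The outer sum has one term, and E is already the rigid error. She can use the RMSD column as it stands.

She should calculate s = RMSD − mN, tune m and a threshold to exclude the most training negatives at her chosen sensitivity, and call lower-scoring candidates related.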